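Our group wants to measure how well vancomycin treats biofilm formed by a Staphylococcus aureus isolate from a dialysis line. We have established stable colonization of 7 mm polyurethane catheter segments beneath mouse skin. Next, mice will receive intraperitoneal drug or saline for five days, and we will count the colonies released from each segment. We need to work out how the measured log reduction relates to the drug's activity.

Implanted segments lack flow and become occluded by tissue and immune cells. Suppose this protects a fraction f of the bacteria, while the remainder survive treatment in proportion s relative to controls. Plating recovers both populations, so the measured reduction is −log10[f + (1 − f)s]. Protecting just one tenth caps it at one log, however potent vancomycin is.

To reduce f, cut all segments open longitudinally before seeding, and seat their luminal faces downward on the tissue. Because f is not well established, test unopened segments alongside to see how much this matters.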